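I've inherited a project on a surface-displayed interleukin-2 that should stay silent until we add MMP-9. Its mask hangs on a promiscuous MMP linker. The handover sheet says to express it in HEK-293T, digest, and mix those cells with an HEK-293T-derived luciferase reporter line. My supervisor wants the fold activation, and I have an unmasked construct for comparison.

I see two places where the linker could be cut without my help: the producers and the reporters. HEK-293T carries MMP-2 and -11 plus membrane-anchored MMP-15, -16 and -17. My baseline could therefore be nearly maximal, collapsing the fold change. Marimastat would lower it but probably leave enough activity to distort the ratio.

Since labs disagree about how much this happens, I'll start with a same-length 3C linker. Activity from both undigested versions would mean a poor mask. Activity from only the MMP version would implicate the cells.

In that case I need all five genes knocked out in both lines. I'll electroporate Cas9 with three guides per gene, sort single cells and sequence each locus, warning my supervisor that this takes weeks at least. The producer clone must make unmasked cytokine as well as its parent.

After correcting for expression, I'll compute (undigested − mock)/(unmasked − mock). I'll trust the fold activation once that leak matches the 3C control and digestion brings back roughly the unmasked response.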